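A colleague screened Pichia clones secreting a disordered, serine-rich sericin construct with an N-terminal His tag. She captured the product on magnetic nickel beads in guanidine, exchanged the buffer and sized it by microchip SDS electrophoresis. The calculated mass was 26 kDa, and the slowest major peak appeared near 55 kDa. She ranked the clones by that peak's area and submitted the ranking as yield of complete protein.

The usual practice is to count the largest nickel-captured species as intact, but neither size nor capture establishes that. On a chip, as in a slab gel, O-glycans can delay a proteolytic fragment until it appears larger than the complete polypeptide. Beads can also recover tagless fragments under denaturing conditions. Her best clone may simply make the most fragment.

Before accepting the ranking, she should run representative eluates on a gel and match the major bands to the peaks, bearing in mind that apparent masses can differ between instruments. She should blot for both tag and sericin, and inspect a stained lane for small pieces. Most importantly, each major band needs Edman sequencing, including the slowest. A C-terminally tagged version would test the other end.

She should also inspect the construct for histidine clusters. These probably explain tagless binding, though the evidence is indirect, and their absence would make it less likely.

Until both termini are confirmed, her table should describe a nickel-captured species of apparent mass 55 kDa that may be truncated.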